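A sample that has not been stabilised goes on changing until it is measured. When the worm C. elegans is warmed with detergent and protease to open its cuticle, its RNA can fragment, probably because nucleases act before they are disabled. Yield remains normal, so damage done during preparation may pass for variation between animals.

The permanently bonding protein partners SpyCatcher and SpyTag show the other side of this. They can apparently continue joining in stored gel samples despite boiling, possibly through refolding, and so make coupling seem more efficient than it was. Delay thus subtracts from the starting material and adds to its products.

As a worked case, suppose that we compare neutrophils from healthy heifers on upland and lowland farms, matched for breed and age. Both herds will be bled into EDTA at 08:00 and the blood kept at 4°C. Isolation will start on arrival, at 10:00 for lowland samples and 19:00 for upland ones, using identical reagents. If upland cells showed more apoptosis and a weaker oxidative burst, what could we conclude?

The groups differ in how long their cells are left to change. Viable neutrophils, like intact RNA, are being lost, while apoptotic ones accumulate like the joined proteins. Eleven hours against two would produce the supposed result even in identical herds, so no effect of upland life could be inferred.

Refrigeration does not hold bovine neutrophils steady for a working day, and substituting acid citrate dextrose does not help. About 90% are viable up to three hours, roughly 80% at six, and by twelve a third or more are apoptotic. Worms can be milled straight into denaturant, but a functional assay needs living cells, so the timetable must change. Start every isolation within three hours of the first bleed, with the same delay for both herds. If the upland journey makes that impossible, isolate and assay at or near both farms. Record each tube's delay, and count as viable only neutrophils negative for both annexin V and propidium iodide.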